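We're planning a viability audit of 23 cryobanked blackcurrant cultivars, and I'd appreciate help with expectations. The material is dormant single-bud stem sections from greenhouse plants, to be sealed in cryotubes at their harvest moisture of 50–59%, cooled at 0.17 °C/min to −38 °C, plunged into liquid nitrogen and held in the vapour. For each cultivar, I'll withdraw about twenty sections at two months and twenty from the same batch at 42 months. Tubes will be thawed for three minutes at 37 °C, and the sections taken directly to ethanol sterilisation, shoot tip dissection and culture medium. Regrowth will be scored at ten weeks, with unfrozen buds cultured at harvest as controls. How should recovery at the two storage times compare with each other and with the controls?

Let's separate the damage done by freezing and thawing from the damage done by waiting. Both stored groups go through one cooling and one warming, while the controls go through neither. Only the waiting distinguishes two months from 42.

First we should ask whether these buds can survive at 50–59% moisture, since many dormant-bud protocols dry the wood first and greenhouse plants may be less hardened. Cooling at 0.17 °C/min is about 10 °C an hour, which gives water several hours to leave the cells for extracellular ice before the plunge. Blackcurrant is very cold-hardy, rapid thawing limits recrystallisation, and undried sections have little need for rehydration. We also need only the shoot tip to survive, because we are culturing it and do not depend on living stem tissue for a graft. Incomplete hardening could cost some cultivars heavily, but general failure is unlikely, and any such loss would affect both dates alike.

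Next, could the vapour allow slow deterioration? We would need the tubes to spend appreciable time warm enough for the concentrated cell contents to become mobile and ice to reorganise. A properly maintained vapour store stays below roughly −150 °C, where those changes are negligible over a few years. It would take a filling failure or prolonged rack exposure to change that, and nothing here suggests either.

So we expect recovery at 42 months to be about the same as at two months, with both generally below the unfrozen controls and with substantial differences among cultivars. The hardiest may approach their controls. With twenty sections per sample, gaps of roughly 20 to 30 percentage points between dates can occur by chance in individual cultivars, in either direction. Across all 23, we should see an initial loss from freezing and thawing, followed by little or no further decline.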